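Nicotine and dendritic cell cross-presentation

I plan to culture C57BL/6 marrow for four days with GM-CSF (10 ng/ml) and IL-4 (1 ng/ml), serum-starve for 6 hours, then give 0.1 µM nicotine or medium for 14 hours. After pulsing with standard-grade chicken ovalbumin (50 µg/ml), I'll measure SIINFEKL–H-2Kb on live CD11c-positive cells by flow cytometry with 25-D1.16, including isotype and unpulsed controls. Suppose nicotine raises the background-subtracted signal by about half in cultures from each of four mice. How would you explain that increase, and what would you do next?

Consider what your cells go through. After four days they are largely immature and actively endocytic. They spend six hours without serum and fourteen with or without nicotine, then meet ovalbumin together with its contaminants. Standard-grade ovalbumin commonly carries substantial endotoxin, and 50 µg/ml could deliver very roughly 0.1 to 10 ng/ml, depending on the lot. That overlaps the range that activates dendritic cells. Within minutes TLR4 signals and uptake briefly rises, and over the following hours antigen processing and MHC class I trafficking change. The cells you stain are therefore probably responding to endotoxin too.

Both arms receive the same contaminant, but its effect need not cancel. If nicotine changes TLR4 responsiveness, or increases uptake of antigen that is efficiently cross-presented only after a TLR4 signal, that interaction could easily supply a 50% increase. Your unpulsed controls lack both antigen and endotoxin, so neither they nor the isotype can reveal it.

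Nicotine could also raise ovalbumin uptake or total surface H-2Kb. Because 25-D1.16 counts complexes, either could produce an increase of this size without more efficient processing, although the extra presentation would still be real.

I'd read your result as nicotine enhancing presentation in cells that also receive a TLR4 stimulus, and I'd expect the effect to shrink, possibly to nothing, with clean antigen. Next, compare nicotine and medium using endotoxin-free ovalbumin, the same ovalbumin with LPS added to match your measured lot, and the original preparation. Include LPS without antigen, and ideally TLR4-deficient cells. Loss with clean ovalbumin and rescue by LPS would establish the dependence, while persistence would show that nicotine suffices. Then measure TLR4, labelled ovalbumin uptake, total H-2Kb and presentation of added SIINFEKL peptide to locate the affected step.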